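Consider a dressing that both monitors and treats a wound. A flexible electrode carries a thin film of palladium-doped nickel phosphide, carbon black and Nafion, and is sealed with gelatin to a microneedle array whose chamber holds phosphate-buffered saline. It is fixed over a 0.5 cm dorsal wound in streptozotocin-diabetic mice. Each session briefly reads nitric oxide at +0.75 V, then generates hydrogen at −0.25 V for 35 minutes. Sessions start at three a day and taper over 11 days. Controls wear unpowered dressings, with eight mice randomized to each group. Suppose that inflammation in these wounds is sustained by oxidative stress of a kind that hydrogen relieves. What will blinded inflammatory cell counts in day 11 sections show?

The detail that stands out is the +0.75 V step applied to a nickel-containing film. Nickel phosphide oxidizes at its surface at such potentials and can release nickel ions, which can irritate tissue. Because only powered dressings experience this step, any resulting inflammation would fall on the treated group and work against the hydrogen.

To change the outcome, enough nickel would have to reach the wound to cancel the benefit, or enough catalyst would have to be lost to stop hydrogen production. Neither seems likely. The film holds little material, and the oxidizing step is brief compared with the 35 minutes of reducing conditions that follow. In neutral phosphate buffer, oxidized nickel tends to form poorly soluble phosphate and hydroxide at the surface. The particles are bound in Nafion, and whatever dissolves must still pass through the chamber and needles. Hydrogen, by comparison, is produced throughout each treatment and diffuses readily into tissue.

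The needles, gelatin and bandaging may cause some inflammation of their own, but both groups wear them. Tapering the sessions is also unlikely to erase the effect, because early relief of oxidative stress interrupts the cycle in which tissue damage recruits more oxidant-producing cells. Untreated diabetic wounds typically remain inflamed well into the second week, so there should still be a difference to see on day 11.

Given that the inflammation is sustained by stress that hydrogen relieves, the blinded counts should show fewer inflammatory cells under the powered dressings. Controls should retain a dense infiltrate of neutrophils and macrophages, while treated wounds should have fewer neutrophils in particular, with some macrophages remaining as part of normal repair. The size of the reduction cannot be predicted from these details, and individual mice may overlap, but the treated group should be further along in resolving its inflammation.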